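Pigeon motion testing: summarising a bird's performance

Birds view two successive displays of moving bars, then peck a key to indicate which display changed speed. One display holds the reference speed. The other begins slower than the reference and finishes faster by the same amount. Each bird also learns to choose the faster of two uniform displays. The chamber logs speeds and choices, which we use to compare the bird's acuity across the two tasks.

1. Express change trials as (final speed − reference)/reference, because a bird can earn food simply by comparing how fast the displays finish.
2. Express uniform trials as (test speed − reference)/reference, so both scores describe differences between displays.
3. Fit both curves and read thresholds at one accuracy, since thresholds depend on the criterion.
4. List the entire slow-to-fast jump separately, with a label. It makes an equally sensitive bird seem roughly 1.4 to 2 times worse, and worse still if divided by the initial speed.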